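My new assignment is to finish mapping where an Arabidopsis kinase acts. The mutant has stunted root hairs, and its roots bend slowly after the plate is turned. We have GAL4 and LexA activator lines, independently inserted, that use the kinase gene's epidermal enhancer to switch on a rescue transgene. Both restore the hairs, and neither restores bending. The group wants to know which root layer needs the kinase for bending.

I could move straight to the inner layers, but what have these lines established? They differ in activator and insertion, yet share one piece of DNA. If that fragment hinders bending by itself, both rescues would fail even if epidermal kinase were sufficient. Healthy hairs cannot clear it, since interference may affect just one trait. The precedent is slim and comes from flies, so I need to test it here.

I'll grow each activator line without effector in plants with a working kinase gene, keeping copy number as in the rescues. I'll measure bending and hairs beside matched nontransgenic seedlings and rescued mutants. Slow bending in both activator-only lines would implicate the fragment and make those rescues uninformative about location.

Then I'll use an unrelated epidermal enhancer, after checking that it is harmless and overlaps native kinase expression. The old fragment stays out of these plants. Full rescue, with knockdown reproducing the defect, would support the epidermis.

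If the original lines bend normally alone, other layers, timing, dose, isoform, and background move up my list.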